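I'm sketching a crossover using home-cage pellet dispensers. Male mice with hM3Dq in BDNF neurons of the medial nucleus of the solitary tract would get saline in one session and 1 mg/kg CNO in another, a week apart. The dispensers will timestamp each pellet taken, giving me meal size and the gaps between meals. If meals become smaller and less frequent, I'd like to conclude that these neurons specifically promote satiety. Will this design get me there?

It won't as written. Activating these neurons with around 1 mg/kg CNO lowers energy expenditure and body temperature, and that will be just as true beside a pellet dispenser as in a metabolic cage. My timestamps could look the same for a sated mouse and a generally suppressed one. Using each animal as its own control doesn't help, since the suppression would arrive in the same session as the feeding effect.

The high dose probably pushes the mice towards a torpor-like state. That might reduce eating, or eating and activity might fall first, with cooling following. In either case, what I need most is a dose that changes feeding without the suppression.

First, I'll book calorimetry cages and arrange temperature telemetry, at the same ambient temperature as the dispenser room.

Second, I'll compare intraperitoneal saline with 0.03, 0.1, 0.3 and 1 mg/kg CNO, logging intake, expenditure and temperature. I'll look hardest at the first few hours and cover the full length of my intended meal recording.

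Third, littermates without the receptor will get every dose too. If they slow down and cool as much as the hM3Dq mice, that points to the CNO. If only the hM3Dq mice do, it points to the neurons.

Fourth, I'll pick a dose that cuts intake and leaves both expenditure and temperature at saline levels. In males at 22 °C, 0.03 mg/kg does this with these neurons, so it is my expected choice, to be confirmed at my expression level. Any feeding effect that persists there doesn't require suppression.

If the feeding effect only ever appears together with cooling or reduced expenditure, I won't have separated them, and I'll report the meal patterns with those changes. Otherwise, I'll run the crossover at the sparing dose, keep the telemetry on, and base my meal analysis on those sessions.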